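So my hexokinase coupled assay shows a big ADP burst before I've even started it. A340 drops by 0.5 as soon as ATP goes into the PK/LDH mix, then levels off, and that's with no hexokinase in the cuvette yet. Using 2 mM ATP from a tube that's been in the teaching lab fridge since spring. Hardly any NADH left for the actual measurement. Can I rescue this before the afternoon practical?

Yes, this should be fixable in time. Your ATP almost certainly contains ADP from months in the fridge. A drop of 0.5 in a 1 cm cuvette means about 80 µM NADH consumed, so just 4% hydrolysis of your 2 mM ATP explains it. The plateau fits too, since contaminating ATPase would give a continuing slope.

The easiest fix is fresh ATP, if you have powder or a frozen stock. For roughly 100 mM, dissolve about 60 mg of the disodium salt hydrate, bring it to pH 7 with NaOH and make it up to 1 mL. Keep it on ice.

Otherwise, use the old tube and let pyruvate kinase clean it up, since the burst converts the ADP back to ATP. Make the class master mix with everything except hexokinase, adding an extra 0.1 mM PEP, and wait five to ten minutes for A340 to settle. Then replace the lost NADH with about 8 µL of fresh 10 mM stock per mL, aiming for an A340 near 1. About 1 mM PEP is ample. If the absorbance drops again, the first burst had exhausted the NADH, so top up until it holds.

If NADH is scarce, cutting ATP to 0.5 mM will shrink the drop to about 0.13. Rates will be lower because ATP may no longer be saturating, but that's fine for a demonstration or a comparison at fixed ATP.

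Before the students arrive, test one cuvette. Record a minute of flat baseline, start with hexokinase, and adjust the enzyme to give a fall of about 0.05 to 0.1 per minute. Doubling the hexokinase should double the rate, and if it doesn't, add more PK/LDH. Keep the master mix on ice and out of the light, warming portions before use, and freeze any new ATP in single-practical aliquots at minus twenty.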